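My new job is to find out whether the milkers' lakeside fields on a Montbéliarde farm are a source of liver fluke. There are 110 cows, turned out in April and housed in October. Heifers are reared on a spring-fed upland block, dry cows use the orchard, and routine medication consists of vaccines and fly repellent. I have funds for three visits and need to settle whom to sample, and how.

The oldest cows are tempting, as they've had the most summers by the lake. But they have also been everywhere else, and a durable trace of exposure doesn't say where it was picked up. With no flukicide to interrupt things, upland infections could still be registering. I might close the lakeside for nothing and miss the real source.

Could I assume that only one or two would stay positive so long? Apparently not. Many untreated cows seem to retain antibodies for years after heifer infection, probably sustained by a few remaining flukes. I need levels, and evidence of new infection.

In March, I'll bleed second-season heifers, first-lactation cows and the oldest cows for numerical S/P%, and collect the cows' dung. A downward slope with age and hardly any eggs would suggest persistence. High values in old cows, strong coproantigen and several shedders would suggest reinfection.

At housing I'll rebleed the cows that started negative, and in late winter I'll test their faeces. I'll hold a seroconversion against the lakeside only if that cow has stayed out of the orchard and had no other exposure.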